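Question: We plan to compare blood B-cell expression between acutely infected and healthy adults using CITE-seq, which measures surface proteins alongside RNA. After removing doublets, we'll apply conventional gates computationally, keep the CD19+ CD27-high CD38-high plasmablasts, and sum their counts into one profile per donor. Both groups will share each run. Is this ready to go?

Best answer: The usual complaint is that cells get treated as independent replicates, which your per-donor profiles avoid.

Comparing marker-defined populations can also mislead when a second cell type shares the gate and its abundance follows disease. That can happen with IgD+ CD27− naïve gates, which may be about 30% memory in CITE-seq. Fluorescence sorts seem cleaner for unknown reasons, and findings differ among labs, so anyone comparing naïve cells should check receptor mutations. Replotting the same markers proves nothing about identity.

But this requires an appreciable number of wrong cells inside the gate, and you're keeping plasmablasts. Their very bright CD27 and CD38 set them well apart, and conventional gating gives around 99% purity in just this kind of data.

Go ahead as written, and report your marker definitions. The additional CD20, CD21 and CD24 gates are meant for naïve or memory fractions with proven contamination, so leave them out.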